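The protein Oct4, stripped of its first 130 residues, can vanish from cold cell extract during a binding assay while the complete protein survives. The proteasome, which disposes of proteins, is possibly responsible. The shortened version then seems unable to hold its partner.

Thawed human brain also deteriorates in mid-procedure. Soaked for weeks in warm metal salts to reveal its neurons, it digests itself, and few cells show up. Both results record what happened during the incubation as well as what went in.

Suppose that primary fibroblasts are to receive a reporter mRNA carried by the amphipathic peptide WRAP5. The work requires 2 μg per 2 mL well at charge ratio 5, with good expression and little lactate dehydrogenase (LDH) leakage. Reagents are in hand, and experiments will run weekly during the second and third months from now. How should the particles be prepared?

This schedule leaves open how long interacting components will sit together, and that interval can decide what form they take. The tube of particles is the counterpart of the extract or the slab, with free peptide as the part that probably declines. Mixing fresh by habit could make the carrier look needlessly harsh.

The earlier cases call for inhibitors or ice to stop the change, but here it may be worth having. In HeLa cells, fresh particles at this dose release roughly 20% or more of cellular LDH, while those aged 30–90 days release very little and express well. This evidence is narrow, so fibroblasts must be tested. Combine 3 nmol peptide per microgram of mRNA in 5% glucose, wait 30 minutes, sonicate for five and store at 4 °C. After a month, compare with fresh particles on one plate, choosing the aged batch if it is gentler and expresses adequately.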